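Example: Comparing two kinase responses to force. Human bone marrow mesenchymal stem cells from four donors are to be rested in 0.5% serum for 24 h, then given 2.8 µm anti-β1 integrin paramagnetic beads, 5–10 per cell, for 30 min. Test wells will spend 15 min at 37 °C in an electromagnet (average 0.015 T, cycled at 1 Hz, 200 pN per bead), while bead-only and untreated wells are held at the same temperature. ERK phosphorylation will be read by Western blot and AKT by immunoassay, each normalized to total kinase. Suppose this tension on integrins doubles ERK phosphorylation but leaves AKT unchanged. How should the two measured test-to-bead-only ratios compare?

Antibody-coated beads can cluster integrins and activate kinases without any pulling, but the test and bead-only wells share that stimulus, along with the serum starvation and temperature. Dividing one by the other therefore gives the added effect of running the magnet.

Could the field itself contribute, given that only the test wells experience it? At 15 mT and 1 Hz, it induces electric fields of roughly a millivolt per meter or less across a well. These are very unlikely to shift kinase activity appreciably in 15 minutes, whereas 200 pN per bead is a substantial load on an adhesion.

The two assays use different signal units, but these cancel when each phospho-to-total value is divided by its own bead-only control. With both assays in their linear ranges, the fold changes can be compared directly, donor by donor.

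The test-to-bead-only ratio should be about 2 for ERK and about 1 for AKT, making the ERK ratio roughly twice the AKT ratio.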